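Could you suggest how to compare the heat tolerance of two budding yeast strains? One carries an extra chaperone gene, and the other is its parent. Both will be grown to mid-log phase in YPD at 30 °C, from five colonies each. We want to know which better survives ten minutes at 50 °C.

Your cells will meet the heat straight from a comfortable culture, and living things carry their recent past into a test. That misleads when the aim is to describe life long after the change. In sustained growth at 40 °C, a benefit can stay hidden for a day or two, possibly while both strains rely on components made earlier. But you are asking about surviving ten minutes, so the state in which the cells arrive is just what you want to test.

Use an ordinary survival assay. Match the densities, heat one aliquot of each culture, and keep another at 30 °C. Plate dilutions of both, count colonies after two or three days at 30 °C, and compare the strains' surviving fractions.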